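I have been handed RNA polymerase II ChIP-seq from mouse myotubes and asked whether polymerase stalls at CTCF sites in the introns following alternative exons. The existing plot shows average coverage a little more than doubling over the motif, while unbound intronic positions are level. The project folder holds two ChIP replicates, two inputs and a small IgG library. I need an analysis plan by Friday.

I should plot input at both sets of positions before interpreting anything. CTCF sites can yield enough extra DNA to produce this whole bump. The unbound positions need not share that property, and our thin IgG library could miss it.

First I will verify that input matches the ChIP in cells, protocol and depth, and that controls match in transcript and splice-site distance. After deduplicating each replicate, I will bin read midpoints and compute R = (CTCF ChIP/CTCF input)/(control ChIP/control input). Those four counts go into Fisher's exact test, with the cutoff calibrated by shuffling site labels. Transcription start sites ought to stay enriched, or I will distrust my normalization.

If R sits near one, I will report no detectable enrichment beyond input, without excluding stalling at a few loci. If it is higher, I will look for an input trough and then seek independent evidence. A polymerase knockout is impractical, so I will need a coincident sense-strand peak in myotube GRO-seq before calling this a pause.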